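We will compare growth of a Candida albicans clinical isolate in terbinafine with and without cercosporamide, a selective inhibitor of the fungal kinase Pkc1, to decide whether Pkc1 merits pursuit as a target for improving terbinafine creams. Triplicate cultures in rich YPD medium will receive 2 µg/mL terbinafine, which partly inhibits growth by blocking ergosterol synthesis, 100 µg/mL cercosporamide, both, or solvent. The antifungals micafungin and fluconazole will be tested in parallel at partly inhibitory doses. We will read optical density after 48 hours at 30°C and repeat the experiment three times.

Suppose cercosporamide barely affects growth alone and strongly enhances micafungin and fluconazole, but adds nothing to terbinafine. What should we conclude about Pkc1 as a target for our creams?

The tempting reading is that micafungin and fluconazole prove Pkc1 was inhibited, so terbinafine tolerance must not need it. Those controls do show that active cercosporamide reaches the cells despite the rich medium. A lack of room to see enhancement is also unlikely, provided terbinafine remains only partly inhibitory at 48 hours, and three repeats should reveal any large effect.

Yet the pattern would be odd. Terbinafine and fluconazole block different steps of the same ergosterol pathway, and Pkc1 helps cells withstand the resulting membrane stress. One causes squalene to accumulate and the other abnormal sterols, so a real difference is possible, but I would expect losing Pkc1 to sensitize cells to both.

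That puts a lot of weight on cercosporamide's selectivity. Your 100 µg/mL is about 300 µM, thousands of times the concentration that inhibits the isolated enzyme. If even one percent of that were free inside the cell, it could affect proteins that bind it far more weakly, and cercosporamide does inhibit other kinases, including mammalian Mnk. Near-normal growth alone does not exclude such effects, since they may matter only under drug stress. A secondary action that lowered terbinafine uptake, increased its efflux or eased squalene toxicity could cancel the benefit of inhibiting Pkc1 while leaving the other two combinations strong. Conversely, secondary actions could be enhancing those two drugs while Pkc1 remains partly active. Either way, repeating the experiment would reproduce the misleading result, and optical density could not distinguish these explanations.

You could therefore conclude that cercosporamide does not improve terbinafine under these conditions, but you should keep Pkc1 as a candidate. I cannot say which explanation is right, though a false negative seems at least as likely as a true one. Before deciding, test a terbinafine dose range, without cercosporamide, on an existing Pkc1-deficient laboratory strain alongside its parent and complemented control. If losing Pkc1 sensitizes the cells, the target merits pursuit with a different inhibitor.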